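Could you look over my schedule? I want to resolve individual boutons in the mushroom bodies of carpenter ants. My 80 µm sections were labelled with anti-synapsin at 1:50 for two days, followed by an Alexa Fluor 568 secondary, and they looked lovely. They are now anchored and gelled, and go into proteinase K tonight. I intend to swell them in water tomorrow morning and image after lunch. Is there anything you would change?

Repeat both antibody incubations between digestion and swelling, and move your imaging back at least four days. Your lovely signal will be partly lost and then diluted dozens of times, but digested tissue can still bind antibody, often giving much brighter images. Tomorrow, rinse out the enzyme with PBS. Give the gels primary at 1:50 and then secondary at 1:250, each for two days at 4 °C and each followed by washes. Then add water. The gain is unquantified and may differ in ants, so compare against a gel stained once and another never given primary.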